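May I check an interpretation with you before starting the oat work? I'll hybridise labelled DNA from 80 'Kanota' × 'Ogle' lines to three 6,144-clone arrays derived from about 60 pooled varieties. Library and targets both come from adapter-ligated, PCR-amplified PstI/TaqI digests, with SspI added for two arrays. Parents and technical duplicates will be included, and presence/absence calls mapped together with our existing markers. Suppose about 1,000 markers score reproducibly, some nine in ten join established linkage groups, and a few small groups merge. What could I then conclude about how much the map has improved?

PstI is sensitive to methylation, so it cuts mainly in less methylated, gene-rich DNA. TaqI and SspI remove fragments containing their sites, and PCR favours the short survivors. You are therefore scoring a reproducible subset of the genome, and I would expect some markers to cluster.

Could that make the improvement illusory? Nearly all of them would have to pile into a few places. But PstI fragments come from all the chromosomes, and the low-copy regions they favour broadly overlap those where most recombination occurs, which suits a genetic map. You also keep your existing markers, so any region the arrays miss retains its coverage, and the joint map shows directly where the additions fall. Some will share positions anyway, since 80 lines can only separate loci roughly a centimorgan or more apart.

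Having about 900 markers join established groups indicates that they segregate as real loci and fit the existing framework. The mergers suggest that some also bridge former gaps, which is useful in oat, where a chromosome can be split among several linkage groups.

So you could conclude that the map is substantially denser and modestly better connected, with many new markers that can be scored in parallel in other crosses. To express the gain, report the distinct positions added, the spacing before and after, and the reduction in group number. Fine ordering will still be limited by your population size.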